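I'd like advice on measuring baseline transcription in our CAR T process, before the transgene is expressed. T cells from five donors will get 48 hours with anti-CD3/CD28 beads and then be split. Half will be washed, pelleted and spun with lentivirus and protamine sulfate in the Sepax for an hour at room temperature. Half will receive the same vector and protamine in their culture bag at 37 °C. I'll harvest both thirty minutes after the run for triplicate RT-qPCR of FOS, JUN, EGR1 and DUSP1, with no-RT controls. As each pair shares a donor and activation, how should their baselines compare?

Let's draw the two timelines from the split. Donor, activation, vector and protamine are shared. One half then stays warm in its bag, while the other is washed, pumped, pelleted, spun for an hour at room temperature and allowed thirty minutes to recover. Pairing removes the differences between donors, but leaves all of that handling in the comparison.

Now we look at the genes. FOS, JUN, EGR1 and DUSP1 are immediate early genes, which respond within minutes to mechanical stress, medium changes and temperature shifts through MAP kinase and calcium signalling. Their transcripts typically peak around thirty to sixty minutes after a stimulus, so we are sampling right in that window, especially if the cells rewarm. Pelleting may also renew contacts with beads and other cells. Could 48 hours of activation have saturated the response? Probably not, since the initial burst has largely subsided by then and these genes can be induced again. Even a twofold change is a whole PCR cycle, and severalfold changes are plausible here. The no-RT controls will look clean, because this is real RNA.

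We might also worry that the instrument leaves a lasting mark on the product. That would require a sustained change in cell state, whereas these transcripts are short-lived and their induction usually fades within hours. Persistent effects are much less likely, and this early sample could not demonstrate them.

So we should expect the Sepax halves to read higher, probably severalfold for FOS and EGR1 as a rough estimate, with the size varying by gene and donor. That would be an acute handling response, and we should not treat the two readings as equivalent baselines. For a true shared baseline, we should take an aliquot just before the split and lyse it immediately. To compare the processes, we can add identically harvested samples at about four and twenty-four hours, with vector-free arms because transgene expression may have begun by the later time.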